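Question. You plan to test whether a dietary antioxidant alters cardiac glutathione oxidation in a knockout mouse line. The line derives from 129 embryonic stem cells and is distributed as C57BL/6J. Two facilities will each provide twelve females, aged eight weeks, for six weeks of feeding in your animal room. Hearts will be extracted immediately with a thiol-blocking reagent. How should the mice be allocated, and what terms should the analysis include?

Model answer. Glutathione readily oxidises during handling, but immediate thiol blocking guards against that artefact.

Allocation depends on which animals are really alike, and these have a single background designation covering two genetic sources. Repeated crossing to one strain replaces the other's DNA gradually and at random. Supposed replicates may therefore differ at a gene relevant to the measurement.

The candidate here is Nnt, whose product supplies mitochondrial NADPH for glutathione reduction. It is disrupted in C57BL/6J and intact in 129 strains. Carriers unevenly divided between diets could mimic or mask a treatment effect, and the findings could be wrongly presented as applying to deficient mice.

Whether this knockout includes carriers is unknown. The precedent is K18-hACE2, in which neither a Jackson origin nor local backcrossing guarantees the deletion, probably because founder alleles linger. Each animal's genotype should therefore be established before its background is assigned.

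Take ear punches on arrival, and leave time before feeding starts for a PCR that resolves both alleles. Testing can be waived only for mice whose parents are both verified homozygotes. Randomise to diet within facility and genotype, using several cages per diet. Model diet, facility and cage, adding Nnt genotype as a covariate if it varies independently. If genotype coincides with facility, balance the diets within each facility and report that those two influences cannot be separated.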